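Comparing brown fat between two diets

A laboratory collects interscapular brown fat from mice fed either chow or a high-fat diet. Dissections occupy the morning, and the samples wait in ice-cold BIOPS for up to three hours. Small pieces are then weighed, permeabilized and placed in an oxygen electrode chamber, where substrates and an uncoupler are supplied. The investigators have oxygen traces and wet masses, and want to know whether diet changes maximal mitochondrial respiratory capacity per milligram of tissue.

Whether cold storage is suitable depends on what will be measured. It causes trouble when the endpoint is basal heat from intact fat explants. Mouse brown fat kept on ice, even in BIOPS, can give only about half its usual basal heat after rewarming, although its agonist-stimulated output survives. For that measurement, brown and inguinal explants should wait in nutrient-containing DMEM at 37 °C for no more than six hours.

Here the tissue is permeabilized, and the operator supplies the substrates and drives respiration to its maximum. The resting activity of an intact cell is no part of the result. Cold BIOPS is a standard holding solution for this purpose, so the laboratory should keep its routine and analyze the traces in the usual way.

1. Confirm that the oxygen sensor was calibrated at the assay temperature, and apply the chamber's background correction.
2. Check that samples from both diets received the same permeabilization, respiration medium and substrates.
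3. Find the highest stable oxygen consumption reached during the uncoupler titration. Use only portions of the trace in which oxygen was not limiting.
4. Review the normal quality controls. If cytochrome c was added, a marked rise in respiration indicates damage to the outer mitochondrial membrane. Apply the same exclusion rule to both groups.
5. Subtract residual oxygen consumption measured after respiratory chain inhibition, where this was recorded, treating all samples alike.
6. Normalize to tissue mass. Flux per milligram equals corrected flux per milliliter multiplied by chamber volume in milliliters, divided by wet mass in milligrams.
7. Average replicate pieces from each mouse, and report the difference between diets with its confidence interval, using the mouse as the experimental unit.

Describe the result as the respiratory capacity of permeabilized brown fat, and state the holding solution and time in the methods. The morning on ice gives no reason to repeat the experiment.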